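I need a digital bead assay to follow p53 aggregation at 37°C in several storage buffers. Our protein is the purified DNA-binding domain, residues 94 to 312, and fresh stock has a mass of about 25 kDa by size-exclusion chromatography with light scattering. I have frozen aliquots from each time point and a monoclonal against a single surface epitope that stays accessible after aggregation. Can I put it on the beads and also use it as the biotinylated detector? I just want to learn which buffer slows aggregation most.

Yes, use that antibody on both sides. The design runs into trouble when the normal protein already carries several copies of the epitope, as full-length p53 does in its dimers and tetramers. Your construct lacks the tetramerisation domain, and its measured mass is that of one chain. Once a bead has captured that chain, no site remains for the detector, so signal above background indicates that chains have joined together.

Begin by titrating the detector and enzyme conjugate against an aged aliquot, choosing concentrations that give a good signal-to-blank ratio and a wide working range. Include each buffer alone, and run freshly gel-filtered protein at the sample concentration to establish the baseline.

Dilute all time points into one assay diluent, so that the storage buffers do not affect binding differently. Check with a dilution series that the readings are in range and that excess monomer is not saturating the beads. Put an aliquot of one aggregated batch in every run as a positive control.

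Then plot signal against time for replicate incubations and rank the buffers. Treat the values as relative, because aggregate size also affects the response.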